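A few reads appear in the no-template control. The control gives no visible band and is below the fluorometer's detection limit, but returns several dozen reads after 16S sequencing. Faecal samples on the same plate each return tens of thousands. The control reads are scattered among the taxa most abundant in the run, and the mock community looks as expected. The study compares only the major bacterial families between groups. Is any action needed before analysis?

No corrective action is needed, and you can go ahead with the analysis. A few dozen reads against tens of thousands per sample is normal background. Because they belong to the run's most abundant taxa, the likeliest source is index misassignment or slight carryover between wells. Reagent contamination would usually bring its own organisms, such as Ralstonia or Bradyrhizobium. The absent band and correct mock are also reassuring, and background this low will not materially shift the major families in faecal samples.

Only the usual housekeeping remains:

1. Record the control's read count and taxa, and keep its FASTQ files with the data you deposit.
2. Remove the control and mock from the table before normalising and comparing groups.
3. Apply whatever depth and low-abundance filters you had already planned.
4. Report the control's read count alongside the median sample depth in your methods, noting that the mock matched its expected composition.

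Don't subtract the control's reads or delete the taxa found in it, since those are real gut organisms and you would be removing the very families you want to compare. A tool such as decontam also has little to work with in one nearly empty control.

On future runs, I'd investigate if a control gave a band, returned thousands of reads or closely resembled a neighbouring well.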